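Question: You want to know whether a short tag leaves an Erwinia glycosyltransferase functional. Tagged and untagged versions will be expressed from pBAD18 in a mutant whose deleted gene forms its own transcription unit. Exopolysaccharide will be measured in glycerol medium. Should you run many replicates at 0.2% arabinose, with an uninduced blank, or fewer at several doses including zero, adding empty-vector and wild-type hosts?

Model answer: Disruption of downstream genes is the familiar worry, but this gene is transcribed alone.

The weaker assumption is that an idle switch supplies nothing. Partial disabling often leaves activity that abundance can magnify. For instance, an enzyme lacking one attachment point for its iron-sulfur cluster can work well after the cluster is rebuilt, probably because excess ingredients fill the damaged site. Here the abundance is in plasmid copies. The blank may already be rescued, so a functional tagged enzyme would show no gain on induction.

Choose the second design. Leakage alone can restore exopolysaccharide, and standard induction can suppress it to mutant levels, although this unexplained effect is established for only one gene. Try zero, 0.002% and 0.2% arabinose, harvesting at comparable growth phases. Compare both versions with the empty-vector mutant at zero first. Induce each in the wild type, and judge the tag at the lowest dose where the untagged gene rescues and the wild type is unharmed.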